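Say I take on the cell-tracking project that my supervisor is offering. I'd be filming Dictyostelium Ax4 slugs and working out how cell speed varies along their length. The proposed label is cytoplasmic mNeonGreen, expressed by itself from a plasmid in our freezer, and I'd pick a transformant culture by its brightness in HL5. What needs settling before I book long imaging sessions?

Brightness during growth doesn't guarantee brightness in a slug. Free mNeonGreen from a plasmid can disappear from view in most Ax4 cells by that stage. Picking the best culture in HL5 could therefore leave me tracking a few exceptional cells, with no assurance that they represent the rest.

The loss isn't seen consistently between labs, so our freezer plasmid deserves one pilot session. I'll capture growing transformants and around ten full-length slugs with the same laser power, exposure and gain, and subtract the signal from untransformed controls. These slugs must be made entirely from transformants, so that I can tell how widely the label survives. Finding a trackable cell here and there won't count as a pass.

If cytoplasmic fluorescence persists throughout, I'll use what we have. If it drops away, I'll put Achilles into that vector, since it stays bright in slugs and works with the same optics. And if there's no microscope time for a pilot, I'll start the project with Achilles.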